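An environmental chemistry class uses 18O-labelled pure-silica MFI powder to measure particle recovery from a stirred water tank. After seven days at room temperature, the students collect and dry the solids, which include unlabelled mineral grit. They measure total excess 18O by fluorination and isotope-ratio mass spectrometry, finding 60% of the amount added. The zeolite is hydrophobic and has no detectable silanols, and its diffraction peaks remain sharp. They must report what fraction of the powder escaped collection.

A hasty report would say that 40% of the powder escaped, counting lost isotope as lost particles.

Question 1. How can recovered particles carry less label?

Their framework oxygen exchanges with tank water, whichever isotope or instrument is used. Hydrophobicity and undetectable silanols do not stop a little water from entering and breaking bonds, which then re-form. Diffraction and 29Si NMR may barely change.

Question 2. How much could this alter the answer?

A week of stirring can replace roughly 10–50% of the oxygen in pure-silica zeolites, and about a third in MFI. With an exchanged fraction f, particle recovery equals isotope recovery divided by 1 − f. Taking f = 0.35 gives 0.60/0.65, or about 92%, so only around 8% may have escaped.

Question 3. How should the class obtain a defensible value?

The assumed f is a rough guide inferred from uptake. They should stir a small portion of pure tracer in excess tank water, matching duration, agitation and drying. Its final excess 18O per milligram, divided by that of dry stock, gives 1 − f directly.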